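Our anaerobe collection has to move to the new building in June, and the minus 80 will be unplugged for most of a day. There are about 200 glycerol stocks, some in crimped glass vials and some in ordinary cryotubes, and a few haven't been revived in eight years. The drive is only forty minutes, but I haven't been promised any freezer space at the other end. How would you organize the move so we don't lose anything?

I would move the stocks on dry ice, separately from the freezer, and plan to hold them for three days. The bigger risk is a freezer that fails to restart, so get a written promise of emergency space, even in the old building, or reserve a rental.

Start now with an inventory and revive the old and irreplaceable strains in prereduced medium. Scrape cryotubes while frozen in the anaerobic chamber. If a crimped vial must be thawed, use a spare where possible and be ready to make fresh stocks. Give slow cultures a couple of weeks, check purity and identity, and leave duplicates in a colleague's freezer. Copying all 200 is best if you have time.

Your collection should fit in two thick foam shippers. Allow roughly 5 kg of dry ice per shipper per day, starting with 10 to 15 kg each and keeping a reserve. Precool them, transfer whole boxes quickly, and put dry ice below, around and on top. Split duplicates between shippers and add a logger rated for minus 80 to each. Pad the glass vials individually inside secondary containers, and wear a face shield when handling them. Carbon dioxide can seep into cryotubes and acidify them on thawing, so seal the boxes in barrier bags with the dry ice outside. Photograph the box layouts too, since old labels fall off.

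Leave the shippers able to vent and carry them outside the passenger compartment. Ask your safety office about transport rules beforehand, particularly for pathogens, for which a specialist courier may be easier.

Confirm the new socket, circuit and doorway clearance in advance. Defrost the freezer, move it upright, and let it stand as the manufacturer directs. Reload only after it has held temperature overnight with the alarm working, topping up the dry ice meanwhile. Finally, revive about ten strains, including fragile ones and both vial types, before retrieving any backups.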